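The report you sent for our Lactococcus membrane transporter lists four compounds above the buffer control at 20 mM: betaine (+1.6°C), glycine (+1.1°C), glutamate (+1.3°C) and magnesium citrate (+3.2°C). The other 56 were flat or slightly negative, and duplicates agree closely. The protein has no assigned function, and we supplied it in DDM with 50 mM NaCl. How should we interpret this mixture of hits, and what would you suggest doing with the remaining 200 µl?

Magnesium citrate is the lead worth following, but none of the four is yet evidence of a substrate. Close duplicates show that the shifts are repeatable, while at 20 mM they could still be nonspecific.

The 3.2°C could come from magnesium, citrate, their complex or ionic strength, which this addition raises substantially over your 50 mM NaCl. Magnesium alone often stabilises proteins, but some bacterial transporters do carry metal citrate complexes. Betaine, glycine and glutamate are all common protein stabilisers, so I would rank their small shifts lower. Their chemical similarity and the 56 negatives do not establish a preference for amino acids. Betaine deserves a retest because Lactococcus does import it.

At about 10 µl per capillary, you have roughly 18 measurements, or more if the signal allows dilution. I would use them in two rounds, with every stock adjusted to the assay pH and DDM held constant:

1. Spend twelve on duplicates of buffer, magnesium citrate, MgCl2, sodium citrate, an extra 100 mM NaCl and betaine. Use 2 mM for the test compounds, since a specific effect is more likely to survive dilution.
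2. Spend the other six on a titration of the winner from about 0.1 to 20 mM. If nothing survives at 2 mM, use them to compare MgCl2, sodium citrate and buffer at the original concentration.

Nonspecific shifts can also grow with dose, so if you can, run the four hits at 20 mM on a few transporters with known, unrelated substrates, ideally from the same family and in the same buffer and DDM. This uses none of your sample, and anything that stabilises them similarly is probably nonspecific.

If NaCl gives a similar shift, the protein probably just prefers more salt, and I would rescreen a fresh prep in 150 to 200 mM. A response to MgCl2 alone suggests a cation site or an effect on bound lipid. A response to citrate alone, or only to the combination, makes a citrate transporter a good working hypothesis.

Before using any sample, check the protein family and neighbouring genes for links to citrate metabolism or osmolyte uptake, which could change these priorities. Any surviving candidate will need an uptake assay in cells or proteoliposomes, because stabilisation does not demonstrate transport. If you test citrate uptake, include magnesium, calcium and no added metal.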